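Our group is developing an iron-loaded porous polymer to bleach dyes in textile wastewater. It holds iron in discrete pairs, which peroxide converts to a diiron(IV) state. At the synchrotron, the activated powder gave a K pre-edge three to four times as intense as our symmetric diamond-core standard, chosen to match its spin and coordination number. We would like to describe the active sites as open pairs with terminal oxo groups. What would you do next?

I would test the topology directly, since matching spin and coordination leaves bridge asymmetry uncontrolled. A diamond core with its oxygens drawn toward one iron can be about fourfold brighter through 3d–4p mixing alone. The evidence is sparse and computational, so model both arrangements in your polymer.

Split one activated batch between EXAFS and Mössbauer spectroscopy. Irons around 2.9 Å apart with widely separated isomer shifts would favor a skewed diamond. Nearly equivalent irons at 3.2 Å or beyond would justify your description. A good match to a calculated area cannot substitute for either measurement.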